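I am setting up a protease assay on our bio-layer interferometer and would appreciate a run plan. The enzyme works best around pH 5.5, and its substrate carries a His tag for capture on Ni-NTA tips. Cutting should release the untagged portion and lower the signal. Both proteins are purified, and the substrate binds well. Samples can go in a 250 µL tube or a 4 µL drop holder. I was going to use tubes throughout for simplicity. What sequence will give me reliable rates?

Use a tube for the first wash, but put both the last wash and the digestion in the drop holder. Mild acid loosens the tag's grip on nickel, so a tip in a tube sheds a few percent of its load each minute, which you would count as proteolysis. In a drop, that net loss practically ceases. Escaped protein probably stays close enough to rebind, while cleaved pieces have no tag and still depart.

Use one buffer for the baseline, washes and enzyme dilution, and shake at 2200 rpm.

1. Take a 30-second baseline in a tube.
2. Saturate the tip in a drop of substrate, starting with 14 µM for 60 seconds.
3. Rinse off the excess for 60 seconds in a tube. Move on even though the signal is still sinking.
4. Give the tip 30 seconds in a fresh drop of buffer, including any inhibitor solvent. Expect a shift from the vessel change, followed by a level line.
5. Exchange this drop for 4 µL of protease.
6. Fit the straight portion, roughly seconds 2 to 10. Report −Δsignal/Δtime in nm/s, less any blank rate measured in a drop.

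Pick an enzyme concentration at which doubling it doubles the rate, and compare equally loaded tips. Some signal will remain because the tagged fragment stays attached. Avoid blocking proteins or antibodies that the enzyme might digest. Obtain Km and kcat from another assay, since surface concentration is poorly defined.

Support for the level baseline comes from brief room-temperature runs with one substrate family in high salt, and rebinding is an inference. Check buffer alone and inactive enzyme over your whole measurement time, keeping each drop under about five minutes to limit evaporation. If those controls still fall, as they may with chelators or stronger acid, switch capture chemistry.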